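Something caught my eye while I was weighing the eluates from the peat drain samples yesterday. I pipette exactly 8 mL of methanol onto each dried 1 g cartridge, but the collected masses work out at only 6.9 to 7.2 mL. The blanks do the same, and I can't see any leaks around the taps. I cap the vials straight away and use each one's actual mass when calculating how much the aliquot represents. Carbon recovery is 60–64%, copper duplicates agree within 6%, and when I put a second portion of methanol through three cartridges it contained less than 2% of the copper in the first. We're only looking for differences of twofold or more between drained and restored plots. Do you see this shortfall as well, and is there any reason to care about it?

That shortfall is normal, and there is no reason to care about it for your comparison. You are missing 0.8 to 1.1 mL, which is about what a dried 1 g bed and its frits should hold back. The first methanol fills the pores and the spaces between particles, and some stays there when the dripping stops. A little also evaporates, especially under vacuum. The blanks behaving identically fits with this being a property of the cartridge.

What would matter is copper staying behind or the volume biasing your calculation, and you have covered both:

- The second elution contained less than 2% of the copper in the first, so the retained methanol holds very little of it.
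- Using each vial's actual mass accounts for the variable volume, including evaporation before weighing. Assuming 8 mL would have overstated your results by about 11 to 16%.
- Carbon recovery of 60 to 64% is typical for this kind of extraction, and duplicates within 6% are ample for twofold differences.

I would carry on exactly as you are. Pushing a syringe of air through at the end would recover a few more drops, but the gain is too small to justify changing the procedure partway through a study. If the eluates are stored before you take aliquots, reweigh the vials first, since methanol can escape slowly past a cap.

In your methods, just say that cartridges were eluted with 8 mL of methanol and that the recovered amount, about 7 mL, was determined by weighing.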